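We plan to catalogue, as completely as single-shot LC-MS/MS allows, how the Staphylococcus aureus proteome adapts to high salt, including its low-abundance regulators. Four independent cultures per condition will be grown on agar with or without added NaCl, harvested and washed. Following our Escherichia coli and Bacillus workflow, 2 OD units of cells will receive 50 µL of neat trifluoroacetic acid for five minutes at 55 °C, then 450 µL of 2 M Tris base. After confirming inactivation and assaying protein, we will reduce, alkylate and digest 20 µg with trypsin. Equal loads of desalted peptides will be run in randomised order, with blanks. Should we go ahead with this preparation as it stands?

I'll start with the washed pellet. Washing removes most of the added salt, and neat TFA should kill the cells, disrupt their membranes and denature proteases quickly. Five minutes is too short for much protein hydrolysis. However, TFA does not dissolve peptidoglycan, so dissolved proteins still have to get out through the wall.

Success with E. coli says little about that step. Bacillus is more reassuring, but S. aureus has an unusually highly cross-linked wall, which could survive as a sieve, releasing small proteins while retaining larger ones. High salt also alters its wall structure, so retention could differ between conditions and look like regulation. I am inferring this from the wall's architecture and don't know how large the loss would be.

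Next comes neutralisation. About 0.65 mmol of TFA meets 0.9 mmol of Tris, giving a pH a little below 8, which suits the later chemistry after the usual dilution for trypsin. Protein still inside the walls could then settle out, be removed in a spin or remain poorly accessible to trypsin. I can't count on digestion to recover it.

Would the planned checks reveal this? Inactivation shows that cells are dead, which can be true with their walls intact. The protein assay might expose a very poor yield, but a selective extract could still supply 20 µg. Equal peptide loading would then conceal the shortfall, and four replicates would reproduce it. Desalting, randomisation and blanks handle salts, drift and carryover, but cannot restore proteins that were never extracted, and scarce regulators have the least signal to spare.

Incomplete extraction is a real enough risk to this catalogue that I would not commit the study to the preparation yet. I would first split pellets from both conditions and compare it with and without contained bead beating before the acid step, judging yield per OD unit, identifications and recovery of large proteins. If disruption improves recovery or shifts the salt ratios, I would use it for every sample.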